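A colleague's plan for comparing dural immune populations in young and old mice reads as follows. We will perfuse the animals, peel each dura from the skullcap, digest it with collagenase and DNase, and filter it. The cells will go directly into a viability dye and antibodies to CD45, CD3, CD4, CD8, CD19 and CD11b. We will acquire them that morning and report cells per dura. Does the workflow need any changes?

Every antibody in this panel recognizes a surface marker, and the cells go from the filter to the stain with no time in culture. That makes immediate digestion the right choice.

The order of processing deserves attention when mouse dura is to spend hours in PMA and ionomycin for cytokine staining. In that assay, immune cells show substantially better viability if the membrane is stimulated in one piece and dissociated later than if they are stimulated in suspension. Your census has no stimulation to move ahead of the enzymes, so a pilot comparing orders would have nothing to compare. Adding an incubation would only give cells time to die or change their markers.

Use the same enzyme batch and digestion time for both ages, and process young and old animals together. Keep the filtered cells cold, and add counting beads so that you can convert events to cells per dura. Gate on live CD45+ singlets before separating the lineages. Go ahead with the plan as written.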